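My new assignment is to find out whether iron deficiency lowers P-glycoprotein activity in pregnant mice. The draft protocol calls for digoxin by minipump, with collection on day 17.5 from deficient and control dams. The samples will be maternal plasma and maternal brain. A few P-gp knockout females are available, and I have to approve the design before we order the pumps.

Digoxin in a pregnant mouse makes me pause. It is a weak reporter when the endpoint is transfer to the fetus, because placental P-gp is sandwiched between two syncytial layers whose gap junctions probably let narrow, poorly permeable drugs go around it. That question would call for paclitaxel with a binding correction.

Our tissue, though, is the mother's brain. There, P-gp faces the blood on a single endothelial layer, with no comparable route around it. Digoxin is a sensitive probe at that barrier, so I'll keep it and proceed normally.

1. I'll infuse both diet groups at the same rate and gestational age, with the knockouts alongside to show what complete loss of activity looks like.

2. I'll check in a pilot that the brain-to-plasma ratio has levelled off, including in knockouts. An early sample would partly reflect the speed of entry.

3. At collection, I'll draw plasma and then flush the circulation before removing the brain. Normal brain levels are low enough for trapped blood to matter.

4. I'll quantify digoxin against standards prepared in each matrix, making sure control brains fall above the quantification limit.

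5. I'll divide brain concentration by plasma concentration for each dam and compare the diets on a log scale. Digoxin binds plasma protein weakly, so I expect little adjustment for binding, which a dialysis check can confirm.

6. I'll calculate R, the knockout ratio divided by the control ratio. If a fraction a of activity remains, the expected rise is R/[1 + a(R − 1)]. With R in the tens, losing half the activity should nearly double the ratio, and I can set group sizes from that and the pilot's scatter.

7. I'll save tissue to measure P-gp protein in support of any functional change.

The protocol can go ahead with digoxin, and I'll order the pumps.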